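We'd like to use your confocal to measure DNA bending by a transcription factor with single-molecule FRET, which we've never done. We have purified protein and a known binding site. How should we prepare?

Start with a doubly labeled DNA and unlabeled protein, measured freely diffusing in solution. Bending should bring the dyes closer and raise FRET, so most of your preparation goes into the DNA.

Design a duplex of about 30 base pairs with the site in the middle and the dyes on opposite strands, 18 to 22 base pairs apart. Keep them a few bases outside the footprint, since protein contact can alter their fluorescence. If a structure exists, model the distances first, because shallow bends give small changes. ATTO 550 and ATTO 647N are a common pair, but check with us that they suit our lasers and filters before ordering. Buy HPLC-purified strands, ideally for two dye placements, and anneal at about 1 µM by cooling slowly from 90 °C. Also prepare donor-only, acceptor-only and scrambled-site duplexes.

Before booking, confirm by gel shift that the labeled DNA binds, and estimate the Kd. Then try a fluorimeter titration with 10 to 20 nM DNA. Rising acceptor emission with falling donor emission is a good sign. If binding works but FRET barely changes, try the other placement.

On the day, bring 100 nM DNA stocks, freshly spun protein, low-binding tubes and filtered buffer. Use your established binding buffer, or start with 20 mM HEPES at pH 7.5, 100 mM NaCl and 0.1 mg/mL BSA. We'll dilute the DNA to 50 to 100 pM and record DNA alone, then protein from about a tenth to twenty times the Kd. Allow 15 to 30 minutes per sample and a full day overall. Include protein alone to check for fluorescent contaminants, and precoat the coverslips with BSA to limit losses.

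Expect a higher-FRET population to grow with added protein, or one peak to shift if exchange is faster than the roughly millisecond transit. If you need bound lifetimes of seconds, immobilized DNA on a TIRF microscope is better, so consider ordering a biotinylated strand too.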